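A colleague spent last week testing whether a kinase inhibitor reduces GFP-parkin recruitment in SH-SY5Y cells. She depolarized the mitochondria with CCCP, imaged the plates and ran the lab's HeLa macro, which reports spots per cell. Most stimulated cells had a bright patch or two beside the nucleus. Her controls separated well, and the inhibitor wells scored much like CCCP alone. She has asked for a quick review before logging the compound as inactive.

That conclusion is premature. A large patch can shrink and dim yet still count as one spot, so counts can separate the controls and miss partial inhibition. She should reanalyze her images, checking that the size filter keeps large clusters. For each cell, she should sum the punctum areas and divide mean punctum fluorescence by the mean in the remaining cytoplasm. Cells without puncta have zero area and no ratio, so she should report their frequency. Lower area and ratio would support reduced recruitment at this time point, provided cell number and mitochondrial clustering are unchanged.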